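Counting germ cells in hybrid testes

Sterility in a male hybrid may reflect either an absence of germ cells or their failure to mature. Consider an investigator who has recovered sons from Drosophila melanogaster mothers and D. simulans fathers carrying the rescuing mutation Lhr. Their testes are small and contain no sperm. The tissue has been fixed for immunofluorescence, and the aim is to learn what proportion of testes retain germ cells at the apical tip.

Most workers would reach for the DSHB rat monoclonal anti-Vasa. It detects only the melanogaster parent's protein, however, and in hybrid ovaries the earliest germ cells, through stage 3, appear to contain only simulans Vasa. Populated tissue can consequently look barren. That evidence is narrow, and testes must be checked separately. Select an antibody that stains apical germ cells in males of each species, and score the hybrids with it. Include the monoclonal in another channel, where any tip it fails to label despite a positive cross-reactive signal represents a loss you would have wrongly reported.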